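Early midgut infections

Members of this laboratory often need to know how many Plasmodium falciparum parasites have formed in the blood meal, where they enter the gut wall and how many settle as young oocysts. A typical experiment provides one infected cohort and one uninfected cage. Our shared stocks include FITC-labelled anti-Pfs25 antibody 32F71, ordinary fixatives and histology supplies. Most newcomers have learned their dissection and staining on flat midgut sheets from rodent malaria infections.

Use 32F71 on unfixed guts or acetone-fixed smears, and locate invading ookinetes in sections. This antibody apparently fails on paraformaldehyde-fixed ookinetes, so the familiar sheet protocol can make a heavy infection look empty.

1. Test your preparation on known positives. Split an infected batch, conveniently bloodmeal ookinetes, and compare unfixed staining with your intended fixation. Include uninfected controls for background, remembering that they cannot reveal lost binding. Epitope alteration is the probable but unproven cause, and other Pfs25 antibodies may tolerate aldehydes. Do not assume that brief fixation is harmless or that fixed oocysts will stain.

2. For bloodmeal stages, air-dry homogenate on coated slides and fix in ice-cold acetone for two minutes before staining. Binding survives, although position is lost.

3. For invasion, collect blood-filled guts at 28–32 hours. Cut complete, oriented series of 2 µm sections, stain with Giemsa and examine at 400–1000×. Allow 300–400 sections per gut. Trace parasites across sections to avoid counting them twice. Score those not yet in the epithelium, those inside it and oocysts separately, because many parasites at the wall have not invaded.

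4. If flat sheets are essential, first validate another antibody, acetone fixation or staining before fixation. None is established for these sheets.

5. For early oocysts, dissect at 56–62 hours and stain intact, unfixed guts in PBS. Omit detergent, since Pfs25 is on the surface. Titrate the antibody, beginning with 30 minutes at room temperature, a time borrowed from homogenates that may need adjusting. Wash, mount in a known orientation and image promptly within containment. Count round, green-rimmed bodies on the basal surface.

6. Keep some of every cohort for conventional day 10 counts. Plentiful oocysts after blank early preparations mean that detection failed. Expect broadly similar early and late oocyst numbers in Anopheles stephensi, although oocyst death can lower late counts in other parasite and mosquito combinations.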